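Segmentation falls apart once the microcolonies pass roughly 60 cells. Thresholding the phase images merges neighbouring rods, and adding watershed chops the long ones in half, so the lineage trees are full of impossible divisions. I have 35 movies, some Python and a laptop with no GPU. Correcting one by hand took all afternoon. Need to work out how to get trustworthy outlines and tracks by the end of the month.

I'll switch to Omnipose's pretrained bacterial phase model, which handles touching and elongated rods much better than watershed.

1. First I'll test bact_phase_omni on ten crowded frames from my corrected movie, using Google Colab's free GPU, or cropped images on my laptop.
2. If the outlines hold up, I'll correct drift and link the masks with TrackMate, with splitting enabled. If either step struggles, I'll try DeLTA, which does both.
3. I'll script flags for merges, vanishing cells, implausibly short cycles and daughters whose combined area differs from the mother's by over 20%.
4. In week two I'll run all 35, fixing flagged events and spot-checking the rest.

If colonies form a second layer around 60 cells, I'll end the trees there, since neither model can recover buried cells.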